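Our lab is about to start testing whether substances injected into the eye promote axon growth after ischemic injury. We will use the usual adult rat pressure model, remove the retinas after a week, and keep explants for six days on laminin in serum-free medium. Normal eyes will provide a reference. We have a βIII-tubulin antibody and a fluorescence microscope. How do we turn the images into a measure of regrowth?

Most people would begin by thresholding the tubulin image and adding up the bright pixels outside the explant. With this tissue, some of those pixels belong to glia. Ischemic, injected eyes give more glial outgrowth, including dozens of tubulin-positive cells per explant where normal eyes give a handful. Axons may be growing better as well, so you cannot tell from the total how much is exaggeration.

Buy a GFAP antibody, and stain for GFAP, tubulin and nuclei on day six. Hide the group labels, mark a boundary 200 µm from the explant edge, and count the tubulin-positive, GFAP-negative fibers passing it on all sides. Resist simply cutting out the GFAP-positive pixels, because axons often lie on glial processes and would vanish too. Trace those fibers individually. Log glial outgrowth and double-positive cells in their own columns.

The glial response may come from the ischemia or from the injection procedure, so include punctured, injected shams and co-stain them too. Then test each substance against vehicle-injected ischemic eyes, using the fiber count as your measure of regrowth.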